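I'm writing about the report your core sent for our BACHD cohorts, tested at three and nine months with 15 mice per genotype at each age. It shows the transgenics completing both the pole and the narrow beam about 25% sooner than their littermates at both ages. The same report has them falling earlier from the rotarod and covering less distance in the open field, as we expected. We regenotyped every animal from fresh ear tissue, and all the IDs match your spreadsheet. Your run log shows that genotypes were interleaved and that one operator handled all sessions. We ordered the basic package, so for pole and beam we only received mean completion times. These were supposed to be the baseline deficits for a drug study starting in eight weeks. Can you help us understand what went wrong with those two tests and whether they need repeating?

Probably nothing went wrong. BACHD mice can finish both tests faster than littermates at these ages despite a rotarod deficit. My best bet is that they are sliding down the pole and hurrying across the beam with more slips. Completion time alone rewards both. They are also heavier, though weight alone is unlikely to explain it. Your checks make a mix-up or order effect unlikely, but the direction varies between labs and the cause is unproven, so check how your mice finish.

Before repeating anything, ask us for trial-level times, operator notes, weights and any video. Check first how falls and timeouts were handled, since counting a fall as a finish, dropping failed trials or averaging only the quickest would flatter the transgenics. Then have someone blind to genotype score pole starting latency, turning, slides and falls, plus beam slips and pauses. This also tests the other possibility, that controls simply stop to explore more, in which case moving time should close the gap.

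If video shows a clear deficit, rescoring may give you your baseline. Otherwise, retest within the next two or three weeks, using a tape-wrapped pole and 12 and 6 mm beams, with two training days and three to five filmed trials. The transgenics may well be faster again, so use slips and the proportion of controlled descents as endpoints.

Don't use the current times as primary drug endpoints, because rescue means moving toward littermate values, so an effective treatment could make the mice slower. Rotarod is your fallback, provided the deficit holds after accounting for weight.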